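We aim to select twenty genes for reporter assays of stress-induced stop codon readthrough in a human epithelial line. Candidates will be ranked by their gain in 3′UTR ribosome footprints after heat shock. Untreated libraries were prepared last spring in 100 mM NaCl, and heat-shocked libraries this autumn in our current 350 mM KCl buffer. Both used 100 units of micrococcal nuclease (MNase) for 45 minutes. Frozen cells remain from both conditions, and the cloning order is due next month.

The existing libraries will not determine the shortlist, because heat shock is confounded with digestion conditions. Footprints in 3′UTRs endure high salt but are degraded more easily than coding footprints. The autumn buffer could therefore create gains across many genes without any biological change. It cannot be assumed to have washed away non-translating material.

1. **Measure the buffer effect.** This behavior has little replication, and results elsewhere are mixed. We will divide lysate from each condition between 100 and 350 mM KCl, holding detergent constant, and titrate MNase up to sixfold more enzyme for 2.5 hours. We expect the 3′UTR share to be higher in high salt and to drop along the series.
2. **Establish equivalent digestion.** We will compare sucrose gradients, footprint lengths and the proportion of 18S rRNA reads. Identical units are insufficient, since salt may slow MNase. If the salts agree once digestion is matched, enzyme activity is the likely explanation.
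3. **Remake the comparison.** Replicates of both conditions will be processed together in one buffer at matched digestion. This step matters most. We will use low salt, and add RNase I libraries for frame information, allowing for that enzyme's preference for short transcripts.
4. **Score genes.** For genes with at least 100 reads, we will divide 3′UTR reads by all reads on that mRNA and compare the result with 3′UTR length / transcript length. Relative length alone can explain over half of the variation among genes.
5. **Inspect the pattern.** Candidates must show in-frame signal that drops at the next in-frame stop. Short fragments that dwindle gradually through later stops argue against readthrough.
6. **Check the source.** We will search peaks for binding-protein motifs, add foreign RNA before digestion to reveal binding after lysis, and confirm ribosome association by tagged-ribosome purification. Association alone does not establish translation.

Only reproducible gains that pass these checks will be cloned, even if fewer than twenty qualify.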